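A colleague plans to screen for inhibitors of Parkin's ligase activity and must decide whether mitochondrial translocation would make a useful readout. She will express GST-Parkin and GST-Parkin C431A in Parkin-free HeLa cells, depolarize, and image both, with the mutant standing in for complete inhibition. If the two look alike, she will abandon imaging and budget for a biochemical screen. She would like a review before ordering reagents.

The plan needs a different tag, or it could discard the imaging assay for the wrong reason. Active Parkin attaches ubiquitin that PINK1 converts into additional docking sites, and with HA alone or EGFP the dead mutant is accordingly recruited less well. Dimeric GST, like oligomeric Ash, lets C431A accumulate without this feedback. The effect depends on phospho-ubiquitin binding and disappears with the A320R mutation. The favored, still unproven, explanation is that the tags associate with themselves. Her two samples could look alike even though catalysis matters.

She should first rebuild wild type and C431A with EGFP or HA alone. She should then treat each with 10 μM valinomycin for 3 hours, include DMSO wells, and compare the gain in mitochondrial signal at similar expression. That gap is the one on which to judge the assay.

If the screening facility requires another tag, she should run both forms with that tag and both with HA under those conditions, even if the tag is a monomer. A mutant recruited clearly better than HA-C431A means the tag must go. Two poorly recruited mutants and two well recruited wild types mean it can stay. If either wild type fails, or HA-C431A keeps up with wild type, she should troubleshoot first. The comparison tells her whether a tag hides the defect, but not how.

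Should she later want to see E2 enzymes binding Parkin, the rescue becomes useful. She can coexpress Ash-C431A with an Azami-Green-tagged E2 that retains its catalytic cysteine and has no membrane anchor. She should use the same treatment, include UBE2L3 F63R as a nonbinding control, score only mitochondrial signal that appears on depolarization, and measure ubiquitination separately.

I recommend ordering the EGFP pair now and choosing the screen format from its results.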